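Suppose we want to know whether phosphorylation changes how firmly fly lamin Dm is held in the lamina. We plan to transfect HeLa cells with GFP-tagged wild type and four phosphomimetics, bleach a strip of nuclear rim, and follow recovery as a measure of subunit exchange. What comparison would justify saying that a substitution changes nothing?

Start from what gets bleached. Rim fluorescence comes only from protein that arrived there, so its recovery says nothing about how much stayed outside.

Arrival depends on both the substituted residue and the CaaX farnesylation motif. In human cells, one fly lamin phosphomimetic beside the nuclear localization signal is mainly nuclear with CaaX intact, but predominantly cytoplasmic without it. Wild type enters the nucleus either way. A visible rim can therefore conceal a large defect, and we need every construct with and without working CaaX.

Disabling CaaX also weakens wild-type rim targeting, so each background needs its own reference. At similar expression, calculate:

Gap = mutant percentage of cytoplasmic or mixed cells − matching wild-type percentage.

A cell is nuclear or cytoplasmic if that compartment holds at least 75% of its signal, and mixed otherwise. A gap that emerges or greatly widens without CaaX shows masking.

Finally, cytoplasmic protein has no lamina to join, so recovery is comparable only within a compartment. We will build ten constructs, score distribution first, and bleach rim, nucleoplasm and cytoplasm separately.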